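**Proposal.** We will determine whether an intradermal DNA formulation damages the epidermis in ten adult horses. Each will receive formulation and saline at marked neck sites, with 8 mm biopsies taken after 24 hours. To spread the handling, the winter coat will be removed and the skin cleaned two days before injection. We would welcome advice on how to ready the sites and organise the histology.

**Review.** Every sample, including the reference, will undergo a preliminary step that acts on the very structure being assessed. If such a step moves the outcome in the same direction as the treatment, a real effect can register as nothing. In RNA splicing assays, a supposedly neutral sequence sometimes suppresses a splice site itself, and true suppressors tested against it appear inactive.

Here the supposedly neutral item is the bared, cleaned saline site. Should hair removal injure it, you could clear a formulation that damages skin.

I would therefore avoid the customary early shave and chlorhexidine scrub. Together they can leave horses with microscopic epidermal ulcers and dermatitis at your three-day interval, however normal the neck appears. Their separate contributions are unknown, as is the healing time, so a slightly longer wait is no guarantee.

Clip gently, handle all injection sites alike, and save the razor for the moment before biopsy. This should reduce the background, but needs confirming with pilot biopsies. Collect untouched and prepared, uninjected skin as well, and score the epidermis blind, apart from the dermal layers. State in advance that if control sites are ulcerated, an absence of difference will not be reported as epidermal safety.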